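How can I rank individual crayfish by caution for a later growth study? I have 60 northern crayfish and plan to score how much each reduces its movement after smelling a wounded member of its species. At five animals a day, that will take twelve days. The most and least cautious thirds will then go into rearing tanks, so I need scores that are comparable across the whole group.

Most people would kill a donor every morning, but your ranks could then partly reflect which donor each animal smelled. Use three donors once instead of twelve. Flush each freshly killed donor's cut surfaces with 100 mL of water, filter, combine, and immediately store daily portions at −20°C. Dilute tenfold after thawing and give 20 mL per 10 L within 3.5 hours. Activity survives about a month, even at hundredfold dilution. Not every lab finds freezing reliable, so run water controls throughout. This dose may also saturate responses, so pilot weaker ones if scores bunch together.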